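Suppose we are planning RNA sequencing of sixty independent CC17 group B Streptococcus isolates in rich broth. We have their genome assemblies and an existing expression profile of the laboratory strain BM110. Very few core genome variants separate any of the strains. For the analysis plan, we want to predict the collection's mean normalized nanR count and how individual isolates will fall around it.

Taking the BM110 count as the prediction would underestimate the mean and make ordinary isolates look like overexpressers.

To see why, follow the reads back to their source. Counts reflect transcript abundance, and transcription depends on both promoter sequence and methylation. The restriction-modification system SagCOH1II methylates DNA just upstream of nanR and raises its transcription. It also destroys incoming DNA, so choosing a strain for easy transformation favors one without it. BM110 is such a strain.

Let L be the noncarrier level, F the fold increase in carriers, and p their prevalence. Carriers then read F × L, giving:

Expected mean = pFL + (1 − p)L = L[1 + p(F − 1)].

BM110 supplies only L, which equals the mean only if p = 0 or F = 1. Here p is about 0.9 and F exceeds one. We expect n × p = 54 isolates around FL and about six around L.

Each term tells us what to do.

1. To establish which level the reference represents, compare its intact restriction-modification genes with those of the lineage.
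2. To obtain our own p, screen the assemblies. Verify activity with an enzyme blocked by the methylation, which should digest only noncarrier DNA.
3. To check that a direct effect is plausible, find the motif immediately upstream of nanR. Methylation-aware sequencing can confirm the modification.
4. Assign each isolate its predicted level from carriage.
5. Estimate F before fixing sequencing depth, using qPCR on cDNA dilution series from a carrier and a noncarrier. At full efficiency, a normalized Cq that is d cycles lower gives F = 2^d.
6. Sequence both controls in each batch and compare carrier groups, with isolates as replicates.

The assumption that natural CC17 noncarriers share L has limited support, so check that they cluster with BM110 and seek another cause otherwise. For nearly all other genes in rich broth, expect F near one.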